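A yeast biologist would naturally assume that a fluorescent actin marker just shows what is there. Yet I read that Lifeact-GFP can partly correct the shape of a fission yeast polarity mutant, probably by changing actin dynamics. A helpful supplement may then seem useless, because even untreated cells are partly mended.

Botanists have similar trouble with MitoTracker Red. It can make mitochondria in living Arabidopsis look longer than protein markers do, possibly through altered membrane voltage or stray binding. Stained batches agree nicely, all being biased alike. In both cases, even the controls carry the label's effect.

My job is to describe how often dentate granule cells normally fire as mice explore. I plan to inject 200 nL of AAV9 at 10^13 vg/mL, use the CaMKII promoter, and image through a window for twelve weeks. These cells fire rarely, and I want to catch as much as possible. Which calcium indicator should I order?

Every animal of mine will also carry a label inside the working structure, and I intend to call the result normal. Such labels can shift their targets without any disagreement among samples. My indicator corresponds to the actin marker and the dye, and firing to shape. Neither case tells me the direction, but GCaMP6s is known to make granule cells more excitable, so I could publish an inflated baseline.

Worse, strong viral expression of GCaMP6s or jGCaMP8s in these cells can cause generalized seizures, typically six to eight weeks after injection. GCaMP6f almost never does, though the evidence is limited. I'll order GCaMP6f, accept missing small events, and pilot dilutions for all twelve weeks with the window fitted, keeping the lowest usable dose. Since I can't image calcium without a label, my independent check will be 24–48 hours of EEG, EMG and video weekly, in pilot mice and GFP controls.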